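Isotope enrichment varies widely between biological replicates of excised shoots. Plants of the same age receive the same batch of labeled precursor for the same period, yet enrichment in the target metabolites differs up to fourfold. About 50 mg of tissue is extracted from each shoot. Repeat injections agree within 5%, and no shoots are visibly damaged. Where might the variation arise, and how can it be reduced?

My best bet is unequal uptake. Excised shoots draw in precursor by transpiration, so leaf area, airflow and air trapped in the cut stem can greatly change the dose without visible damage. Recut stems under water, match leaf area, and randomize positions under even light. Give them an hour in unlabeled solution first and exclude poor drinkers.

Sampling comes next. Label is unevenly distributed between stems, veins and leaves of different ages, so a 50 mg piece may be unrepresentative. With phenylalanine in Arabidopsis stems, free label drops steeply above the first 2 cm or so, probably because the lignifying base consumes it. Your system may differ, so check consecutive segments. Freeze and grind the whole shoot, one defined organ, or a rinsed stem segment at a fixed distance from the cut, then weigh out the mixed powder. Shoots can also differ in the unlabeled pools that dilute the tracer, so standardize watering and feed at the same time of day.

To separate these, weigh individual feeding tubes before and after, with a shootless tube for evaporation, and extract three separate pieces (base, middle and tip) from a few shoots. Disagreement within a shoot indicates sampling, while enrichment that tracks uptake per gram indicates delivery. If free precursor enrichment is uniform but product enrichment varies, look at product pool size and synthesis rate.

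If uptake remains erratic, let each shoot drink a small, fixed dose per gram completely, then move it to water. Use six to eight replicates and express product enrichment relative to precursor enrichment in the same extract, which may also tighten your existing data.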